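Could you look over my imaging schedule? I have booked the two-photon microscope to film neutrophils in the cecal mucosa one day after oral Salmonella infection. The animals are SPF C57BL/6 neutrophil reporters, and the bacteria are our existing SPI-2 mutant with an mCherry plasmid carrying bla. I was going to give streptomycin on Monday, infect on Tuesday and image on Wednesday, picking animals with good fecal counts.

Change Monday's dose to 20 mg ampicillin by oral gavage, 24 hours ahead of infection, provided your stock tests resistant. After streptomycin, you could be filming a lumen packed with red bacteria beside almost quiet tissue. Neither good counts nor working SPI-1 ensures colitis by Wednesday, because the surviving flora affects its onset. Ampicillin brings on early inflammation more dependably. Colonies vary and plasmids can alter virulence, so try this exact reporter in a few mice before using microscope time. Look for day-one fecal lipocalin-2 far above 200 ng/g and inflamed cecal sections.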